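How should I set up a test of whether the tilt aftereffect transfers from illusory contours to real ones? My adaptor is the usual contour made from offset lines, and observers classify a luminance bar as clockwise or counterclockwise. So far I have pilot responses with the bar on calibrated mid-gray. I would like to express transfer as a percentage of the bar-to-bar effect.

Tilt aftereffects depend partly on how alike the adapting and test backgrounds are, even when those backgrounds are irrelevant to the task and equal in mean luminance. Your adaptor is full of lines and your test has none, so real transfer could look like zero. A percentage preserves the problem, since only the bar-to-bar condition has matching backgrounds.

1. Make the main test display from the adaptor. Keep its aperture and field luminance, and its lines' orientation, width, spacing and luminance. Eliminate the offsets so that no contour survives, move the lines halfway between their adapting positions, and superimpose the bar. This step matters most.
2. To control for intersections, add a version whose lines end before reaching the bar. For a bar 0.1° wide, clear a strip about 0.5° wide, jittering the ends by up to 0.3° so that they form no edge.
3. Include two mismatched displays at the same mean luminance: plain gray, and short lines perpendicular to the inducers. Give both short-line versions equal total line length, and jitter the perpendicular lines' positions so that gaps cannot signal tilt.
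4. Collect unadapted judgments on every background, and counterbalance adaptation blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x the bar's orientation. Subtract baseline b from adapted b on the same background, which removes additive biases caused by the lines.
5. Compare matched with mismatched shifts directly within observers. Keep bar-to-bar adaptation as a reference, expecting it to remain much larger.

Inspect a, which will fall if texture just makes the bar harder to judge. If possible, also cross two backgrounds between adaptor and test. Similarity favors both matched pairings, whereas salience favors a salient adaptor with a faint test.

Begin with black bars and pilot other contrasts or polarities. For bar-to-bar adaptation, expect backgrounds to matter around 0.3 Weber contrast but little around 1.0. Few observers have been tested, and neither the mechanism nor a similarity measure is settled, so measure the size yourself.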